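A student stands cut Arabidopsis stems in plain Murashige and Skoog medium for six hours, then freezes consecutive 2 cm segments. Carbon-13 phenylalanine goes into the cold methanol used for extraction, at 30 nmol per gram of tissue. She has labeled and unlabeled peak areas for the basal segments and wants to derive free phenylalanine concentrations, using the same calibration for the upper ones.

Lowering the upper-stem standards twentyfold would put them far below these samples. That adjustment applies to labeled phenylalanine fed through the cut, which the lignifying base appears to intercept. Here the label enters during extraction, so every segment receives its full dose.

Both forms suffer the same extraction losses, and each peak area is proportional to the amount recovered. Dividing cancels the losses, giving native Phe = (unlabeled area/labeled area) × 30 nmol/g. Native pools are roughly uniform along the stem, so one calibration covering tens of nmol/g serves throughout.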